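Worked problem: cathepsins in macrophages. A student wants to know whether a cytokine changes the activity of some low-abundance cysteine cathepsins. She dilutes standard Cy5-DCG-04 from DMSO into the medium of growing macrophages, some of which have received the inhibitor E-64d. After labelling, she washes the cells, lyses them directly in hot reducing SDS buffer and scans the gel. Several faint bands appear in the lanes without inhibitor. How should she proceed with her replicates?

The probe meets its targets while the cells are still intact. This decides which chemical form to use, because standard Cy5-DCG-04 carries an ethyl ester beside its epoxide. The ester helps such compounds enter cells, where esterases remove it.

Difficulty arises when the ester is added to a detergent extract containing scarce proteases. An extract may not cleave it efficiently, and most of the labelled bands can then be nonspecific. For that kind of sample, converting the probe to its free acid beforehand, with one hour in 10 mM NaOH and 10% DMSO, can improve specificity.

In this problem, detergent arrives only when labelling is over, and the hot SDS stops protease activity. Prior hydrolysis would merely give up the ester's help in crossing membranes. The student should therefore keep diluting the probe straight from stock.

She should hold probe concentration, labelling time and DMSO content constant, include an inhibitor control for each condition, and load equal amounts of protein. She can then compare the intensities of the inhibitor-sensitive bands between treated and untreated cultures.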